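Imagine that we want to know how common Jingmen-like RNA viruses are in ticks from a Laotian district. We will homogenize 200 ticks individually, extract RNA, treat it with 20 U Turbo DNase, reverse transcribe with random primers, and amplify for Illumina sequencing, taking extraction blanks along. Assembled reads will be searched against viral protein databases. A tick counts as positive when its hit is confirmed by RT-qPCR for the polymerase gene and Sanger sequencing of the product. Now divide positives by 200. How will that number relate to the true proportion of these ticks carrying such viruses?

It should be a reasonable estimate of the proportion carrying these viruses, erring somewhat low if some infections fall below detection. Because we test ticks individually, each positive represents one animal, and no pooling correction is needed. Random priming and protein searches let us recognize fairly divergent relatives, while the blanks and RT-qPCR confirmation guard against contamination and misassigned reads.

We might wonder whether viral fragments integrated into tick chromosomes could inflate the count, since they too can match a polymerase gene. However, 20 U of Turbo DNase is ample for the DNA left in one tick's RNA extract. To fool us, an insertion would have to be transcribed at detectable levels and include our assay target, and it would tend to stand out in our assemblies as a recurring fragment without the other genome segments.

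We can therefore report the fraction as the prevalence of detectable Jingmen-like viral RNA. Twenty positives would mean 10% of these ticks, or roughly 6–15% for the district if our collection is representative.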